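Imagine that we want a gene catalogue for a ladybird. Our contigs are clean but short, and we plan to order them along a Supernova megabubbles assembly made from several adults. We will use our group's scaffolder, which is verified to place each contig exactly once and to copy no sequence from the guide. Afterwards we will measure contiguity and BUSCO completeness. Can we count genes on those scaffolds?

Yes, we can, and I want you to see why, because that guide ought to make you pause. A megabubbles export holds alternative haplotypes together in one file. When a pooled export of that kind guides SSPACE-LongRead, most BUSCO genes can come out duplicated even though the contigs went in clean. That much is established in one weevil species. The likely explanation is that the alternative haplotypes get installed as separate loci, though the combining step might make copies of its own.

Now ask what either explanation requires. For a gene to go in once and come out twice, the program has to write its contig twice or bring in sequence from somewhere else. Our scaffolder is verified to do neither. However many versions of a gene the guide contains, all we take from it is the order, orientation and spacing of our contigs.

So we do the ordinary job. First, we record the length, N50 and BUSCO scores of the contigs, so that we have a baseline to report. Second, we align the contigs to the guide. Third, we let the scaffolder order and orient them, with runs of N marking the gaps. Fourth, we keep any contigs that could not be joined as sequences of their own, so that their genes stay in the catalogue. Fifth, we calculate the same statistics on the finished assembly. Expect better contiguity and the same amount of real sequence, with total length growing only by the gaps. A few fragmented genes may become complete where their pieces have been joined.

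We have no reason here to sequence another beetle or replace the assembly. Our last step is to mask repeats, annotate the scaffolds and count the genes as planned.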